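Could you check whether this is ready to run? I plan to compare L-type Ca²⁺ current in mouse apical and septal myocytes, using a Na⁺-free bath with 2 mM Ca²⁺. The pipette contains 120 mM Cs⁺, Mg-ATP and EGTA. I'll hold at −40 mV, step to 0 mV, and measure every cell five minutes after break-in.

Most people would ask about rundown, but your fixed timing means that neither group spends longer running down.

I looked harder at the Cs⁺, because a helper supplied in bulk can do things that would be negligible in traces. Concentrated ammonium sulfate preserves the protease inhibitor PAI-1 but also conceals its sensitivity to copper, possibly by stabilising the protein.

In Na⁺-free baths, Cs⁺ conceals something too. It leaves through open Na⁺ channels and can cancel the small Ca²⁺ current entering through them. Tetrodotoxin subtraction retains both flows, so people studying that current need impermeant N-methyl-D-glucamine inside.

That artefact requires Na⁺ channels that can open. Holding at −40 mV inactivates them, closing the route before your step begins. Your signal comes through L-type channels, where Ca²⁺ entry dominates at 0 mV. Keep the Cs⁺ to block K⁺ currents, normalise to capacitance, and run the plan as written.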